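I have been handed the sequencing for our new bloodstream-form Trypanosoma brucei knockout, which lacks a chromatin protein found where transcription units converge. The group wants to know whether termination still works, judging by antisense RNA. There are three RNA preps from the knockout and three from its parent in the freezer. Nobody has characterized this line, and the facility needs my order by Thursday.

I should split every prep and order two stranded libraries, one poly(A)-selected and one random-primed after rRNA depletion. Depletion alone sounds comprehensive, but it recovers 10–100 times more baseline antisense, which probably buries local peaks like those caused by losing base J. Poly(A) selection shows those peaks, yet barely registers the unit-wide rise that follows H4v loss. Our knockout could resemble either. I will calculate knockout-to-parent antisense ratios within each preparation, using reads per million mapped reads, and inspect unit ends and interiors in both before calling anything normal.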